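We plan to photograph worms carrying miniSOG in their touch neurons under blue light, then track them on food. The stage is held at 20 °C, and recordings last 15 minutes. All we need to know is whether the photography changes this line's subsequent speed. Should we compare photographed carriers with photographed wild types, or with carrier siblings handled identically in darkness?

Heating by the lamp is the obvious worry, but your stage temperature is controlled. More interesting is that one proposed reference carries a construct, and a reference with activity of its own can disguise a real effect. In splicing reporters, a supposedly neutral insert that suppresses a splice site makes true suppressors look inactive. Similarly, miniSOG can impair crawling before any illumination. Reports are mixed, so anyone asking whether touch neurons drive crawling must check dark carriers against noncarriers on food.

You, however, are asking only what light adds in this line. Any existing slowness belongs in your baseline, because those worms would have it without being photographed. Wild types would mix that strain difference into the answer. Take the second option: split siblings between photography and darkness, track them together, and report the difference.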